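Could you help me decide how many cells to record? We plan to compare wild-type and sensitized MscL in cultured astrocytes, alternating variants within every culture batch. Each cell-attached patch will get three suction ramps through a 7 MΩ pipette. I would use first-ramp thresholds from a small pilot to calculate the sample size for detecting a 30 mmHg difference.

Batch variation is the familiar concern, but alternating variants keeps it from biasing your comparison. Your calculation does, however, rest on the first deformation of something that may soften with use. While a stiff framework shields the elements inside it, their differences can be masked, and replication just measures the masked value more precisely.

An astrocyte's cytoskeleton could shield your channels like this. The mutant would read too high, and you could finish with an apparently well-powered finding of no effect.

In neurons, the opening cycles often yield partial MscL responses that hardly distinguish variants, probably because the cytoskeleton resists stretch. Sensitization shows in the full responses that follow repeated suction. I can't promise that astrocytes behave alike, so let your pilot find out. Give about ten ramps to 150 mmHg, with recovery between them. Have someone blind to variant and pressure look for small bursts giving way to large, cleaner currents with sharp closure, then plot threshold by cycle.

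If that transition occurs, calculate your sample size from the spread of full thresholds, using one mean per cell. Then divide by the fraction of patches that convert. Should you need twelve cells and only half convert, book time for twenty-four per variant.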